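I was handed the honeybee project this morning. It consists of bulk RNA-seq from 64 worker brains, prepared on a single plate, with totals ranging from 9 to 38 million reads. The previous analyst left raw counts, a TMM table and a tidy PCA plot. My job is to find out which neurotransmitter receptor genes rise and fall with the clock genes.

That tidy plot cannot tell me whether individual genes still follow depth. Many counts are not proportional to library size, so one factor per brain could leave trends that fake or bury a relationship. Errors may be smaller on one plate, but I need to look.

I'll compute each normalized gene's Spearman correlation with log library size, expecting about 5% beyond ±2/√64, or ±0.25. If there is a clear excess, I'll regress every gene on log library size and correlate residuals, after checking that depth doesn't track something biological, such as worker age. Otherwise, TMM stays.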